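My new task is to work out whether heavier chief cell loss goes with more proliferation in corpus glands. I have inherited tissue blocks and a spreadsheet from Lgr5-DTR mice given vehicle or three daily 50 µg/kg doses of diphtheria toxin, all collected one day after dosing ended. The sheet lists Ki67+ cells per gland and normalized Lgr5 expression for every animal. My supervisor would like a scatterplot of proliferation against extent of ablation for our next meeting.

The natural first move is to put the fall in Lgr5 on the horizontal axis. But that could place a mouse with almost no chief cells at zero ablation. Surviving gland and isthmus cells seem to upregulate Lgr5 as Rspo3 rises, enough to cancel the decline. I might then conclude that proliferation occurs without cell loss. Measuring Lgr5 in situ would not rescue the plot.

So I will build the axis from the blocks. I will costain gastric intrinsic factor (GIF), GSII and Ki67, and count upright glands in comparable corpus areas, noting GIF+GSII+ cells separately as possibly regenerating. Each mouse's horizontal value becomes 1 − (GIF+ cells per gland ÷ vehicle mean). Before plotting Ki67 against it, I will make sure that controls have full GIF+ bases and that histology shows real cell loss in treated mice. No animal gets dropped for normal Lgr5.

This effect rests on little evidence and is not seen everywhere, so I will also graph Lgr5 against my counts to test it here.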